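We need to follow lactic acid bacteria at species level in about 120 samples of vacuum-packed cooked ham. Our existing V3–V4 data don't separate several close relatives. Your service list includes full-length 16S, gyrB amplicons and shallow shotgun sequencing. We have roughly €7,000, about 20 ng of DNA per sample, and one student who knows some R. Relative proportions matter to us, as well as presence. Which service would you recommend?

I would choose gyrB amplicons. The gene separates close lactic acid bacteria much better than 16S, though the proportions are semiquantitative. Your 20 ng is enough, and your student can analyse the data in R with DADA2. You have about €58 per sample, which is usually realistic for amplicons, but confirm the quote includes controls.

The main weaknesses are primer bias and database coverage, so start with a pilot of 8 to 12 samples and a mock community containing your key species. Check that the amplified region distinguishes them, that their proportions come back reasonably, and that the genera agree with your V3–V4 data. Use 2 to 5 ng per PCR, aim for 30,000 to 50,000 read pairs per sample, and include extraction blanks.

Broad gyrB primers also amplify the related gene parE, which can supply most of the reads from Leuconostoc and Carnobacterium. Include both genes in your reference database and sum their reads per species, or you may undercount these genera severalfold. The parE share depends on the primers and PCR conditions, so check it in the pilot.

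The alternatives suit different situations:

- Full-length 16S is the fallback if the gyrB primers miss important species. Its databases are better, but very close relatives, such as the Lactiplantibacillus plantarum group, remain hard to separate.
- Shallow shotgun is better if you need to avoid primer bias, but it usually costs more, and pig DNA can swamp samples with low bacterial counts.

Keep some DNA for total bacterial qPCR, so you can tell whether a species actually grew or only increased its share.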